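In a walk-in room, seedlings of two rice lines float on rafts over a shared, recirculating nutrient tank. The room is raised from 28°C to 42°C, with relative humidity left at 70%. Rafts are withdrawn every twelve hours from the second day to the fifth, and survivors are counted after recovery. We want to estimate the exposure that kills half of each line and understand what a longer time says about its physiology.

Begin with how a seedling comes to be counted dead. Heat can injure its cells directly, or its shoot can run out of water. The second route follows a budget:

Change in shoot water = water delivered by roots − water transpired.

Roots deliver at a limited rate, however large the tank. Transpiration is roughly leaf conductance multiplied by evaporative demand, for which the air's vapor pressure deficit is a guide:

D = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100).

With T in °C and RH in percent, D rises here from 1.1 to 2.5 kPa. Even a small resulting shortfall can become lethal over days. A single median lethal time therefore mixes water retention with other defenses.

As RH approaches 100, however, D approaches zero while the heat remains. Seedlings should then last longer, provided the water saved matters more than the cooling lost. The procedure follows from this.

1. Obtain survival curves for both lines at 70% and near saturation, keeping the tank replenished. Pilot around days three and four to locate partial survival. Use about 50 plants per group in each of three independent runs, scoring after about ten recovery days.

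2. Follow the water budget for 36 hours or longer, because lines may take a day to diverge. Leaf relative water content is 100 × (F − W)/(S − W), where F is fresh weight, S is weight after overnight soaking, and W is dry weight. Measure stomatal density and conductance to help explain losses.

3. Compare the separation between curves. Convergence in saturated air implicates water loss. Separation that remains suggests something additional, such as quicker heat shock protein induction, best sampled within 30 minutes of heating.

4. Test the cooling assumption by recording leaf and tank temperatures. Drier, earlier-dying plants that are no hotter support dehydration.

Support for this prediction comes from little genetic material, without leaf temperatures, so measure its size locally. Do not extend it to brief shocks, paddies or flowering.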